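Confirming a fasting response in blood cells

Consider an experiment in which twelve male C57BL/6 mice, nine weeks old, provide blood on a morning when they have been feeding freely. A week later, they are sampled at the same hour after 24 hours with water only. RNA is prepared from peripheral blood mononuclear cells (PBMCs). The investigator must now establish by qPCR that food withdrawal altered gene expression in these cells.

The appropriate controls are Srebf1, Insig1 and Scd1, because declining insulin suppresses SREBP-1-driven lipid synthesis. Subtract mean reference Ct from target Ct to obtain ΔCt, then calculate 2^(fed ΔCt − fasted ΔCt). All three genes should give group values below one.

The PPARα markers familiar from human PBMCs do not transfer to this setting. Even in properly fasted mice, Plin2 falls, and neither Cpt1a nor Slc25a20 clearly rises. Such results do not justify rejecting samples. Because experience across laboratories is mixed, verify the panel in a local pilot.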